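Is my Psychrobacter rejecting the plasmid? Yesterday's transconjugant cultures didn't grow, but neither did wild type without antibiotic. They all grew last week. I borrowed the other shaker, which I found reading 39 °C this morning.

It's almost certainly the shaker. Many Psychrobacter strains can't grow at 39 °C, and your wild type failed too, so nothing here points to the plasmid.

1. Restart from last week's plates or frozen stocks, since yesterday's cultures may be dead.
2. Grow them at last week's temperature, checked with a thermometer in a flask of water. Shakers without cooling often run above a low setpoint.
3. Include wild type without antibiotic again, alongside the transconjugants with selection.

If both grow, carry on. If neither does, make fresh medium. Only if the wild type recovers alone would I check the antibiotic concentration and test for the plasmid by colony PCR.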